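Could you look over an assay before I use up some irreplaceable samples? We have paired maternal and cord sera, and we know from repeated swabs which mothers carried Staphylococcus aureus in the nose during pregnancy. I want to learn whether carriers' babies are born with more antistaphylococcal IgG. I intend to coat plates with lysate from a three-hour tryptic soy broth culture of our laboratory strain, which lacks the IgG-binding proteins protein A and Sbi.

Antibodies reflect what bacteria express in the host, which can differ substantially from what they express in young broth cultures. Pneumococcal carriage antibodies, for example, favor biofilm lysate, and broth antigen can blur differences between groups. That rests on sparse evidence and may not transfer to S. aureus, so I would build the check into your design.

First, use crystal violet to establish that your strain makes a robust biofilm. If it doesn't, find one that does and also lacks those IgG-binding proteins.

Next, harvest a washed 24-hour adherent culture alongside your three-hour culture. Break both open by the same procedure, such as bead beating, since detergent alone lyses staphylococci poorly. Measure protein and coat each at 2 µg/mL.

Find an unsaturated dilution using spare serum, then test every mother and baby on both preparations, with negative controls. Present the two background-subtracted results and, where broth readings clear background comfortably, biofilm divided by broth. Report that you detected no association with maternal carriage only if neither coating reveals one.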